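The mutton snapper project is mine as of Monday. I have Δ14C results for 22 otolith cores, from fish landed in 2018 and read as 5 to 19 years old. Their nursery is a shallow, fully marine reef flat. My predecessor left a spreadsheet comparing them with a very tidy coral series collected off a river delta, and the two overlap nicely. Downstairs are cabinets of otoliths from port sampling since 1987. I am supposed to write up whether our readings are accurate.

What does that overlap establish? It supports our readings only if the coral and our fish recorded the same level in the same year. I am tempted to assume the delta lowered the coral, but colonies near rivers can also run high. In that case correctly aged fish should fall beneath the line, and our overlap would mean missed years, about two for a 5‰ excess.

I will look up why that colony was sampled, but the cabinets can settle the offset. An adult's otolith edge formed shortly before capture, so I can date it without trusting the total count. I need 25 to 30 edges across sites and three decades, milled about 0.2 mm deep beside the sulcus. I will regress their Δ14C on formation midpoint, add 95% prediction intervals, and compare slope and level with the coral. Our implied age error is −(coral minus edges)/|slope|.

Then I will total the squared core residuals against my own line, shifting all ages from −3 to +3 years. If added years win, we have underaged. A near tie between neighbours gets reported as unresolved.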